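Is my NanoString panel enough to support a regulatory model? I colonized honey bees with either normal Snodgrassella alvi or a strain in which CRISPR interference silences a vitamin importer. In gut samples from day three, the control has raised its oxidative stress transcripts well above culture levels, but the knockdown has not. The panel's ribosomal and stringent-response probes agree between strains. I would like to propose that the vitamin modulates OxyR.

It isn't enough yet. NanoString counts transcripts that are present, so those reference probes could agree even if the knockdown could no longer activate any gene. That possibility comes from limited macrophage evidence, so test it in bees. Add a chemically inducible reporter unrelated to OxyR or your silencing system. Pulse separate bees just after colonization and on day three, with vehicle controls and viable counts. Divide glowing bacteria by all bacteria, labeled independently. If surviving knockdown cells lose their early response while the control strain keeps its own, suspect general shutdown. A sustained response justifies examining OxyR.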